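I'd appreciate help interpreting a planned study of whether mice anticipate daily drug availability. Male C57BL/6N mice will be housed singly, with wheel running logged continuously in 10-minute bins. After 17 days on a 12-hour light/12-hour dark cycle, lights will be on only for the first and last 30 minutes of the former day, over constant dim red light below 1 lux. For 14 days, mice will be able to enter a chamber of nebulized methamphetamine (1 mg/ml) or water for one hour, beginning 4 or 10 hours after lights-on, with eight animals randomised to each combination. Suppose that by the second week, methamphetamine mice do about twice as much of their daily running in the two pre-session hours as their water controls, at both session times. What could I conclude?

You could conclude that mice anticipate daily methamphetamine availability at both session times, provided the difference holds up across animals. The running precedes access and comes about 21 hours after the previous session ended, so acute stimulation is an unlikely explanation. Using each mouse's share of daily running accounts for general hyperactivity, and the water groups control for chamber access and disturbance.

Could the two-pulse lighting shift circadian phase enough to mimic this? It is unlikely to. Pulses at dawn and dusk normally hold previously entrained C57BL/6 mice close to their existing phase, and any small shift from the lighting would be shared by the randomised water controls. A simple advance or delay of nocturnal running would also struggle to raise activity both 2–4 and 8–10 hours after lights-on. An increase that tracks sessions six hours apart points to the drug schedule.

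Whether a circadian oscillator does the timing is a further question, which you could address by testing for persistence over several days with sessions omitted.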